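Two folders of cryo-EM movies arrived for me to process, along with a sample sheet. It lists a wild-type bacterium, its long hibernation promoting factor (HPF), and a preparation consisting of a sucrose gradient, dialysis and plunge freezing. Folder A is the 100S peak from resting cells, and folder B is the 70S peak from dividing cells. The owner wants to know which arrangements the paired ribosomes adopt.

What catches my eye is long HPF combined with a dialysis step after the gradient. That protein comes as a dimer, so some ribosomes in B may have left the gradient with a free binding domain and had time to find an empty partner. The mechanism is unproven, and the evidence comes from one organism prepared one way, but B could contain plenty of authentic 100S particles. Processing it purely as monomers would discard them, and calling it a negative control would make real pairs seem accidental.

I will annotate a sample from each folder and compute 2D/(2D+M), where D counts dimers and M counts monomers. That tells me the paired share on these grids only. If automatic picking cannot reproduce my annotations, I will select pairs myself.

After checking for a consistent junction between the 30S subunits, I will sort pairs from A and B into conformational classes together, preserving folder identity. Mixed membership will justify merging them. Should the owner want a sample without dimers, I will request an HPF deletion strain.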